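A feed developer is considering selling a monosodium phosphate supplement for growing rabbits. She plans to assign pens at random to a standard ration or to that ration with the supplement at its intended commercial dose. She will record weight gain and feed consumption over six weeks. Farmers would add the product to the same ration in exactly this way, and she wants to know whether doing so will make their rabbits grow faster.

**1. What does the supplement change, and when would that complicate a feeding experiment?**

It adds phosphate, sodium and acid. This is a problem when the investigator wants to attribute a response to phosphate itself, since even a sodium chloride control leaves the acid unmatched. In rats, for example, food enriched with dihydrogen salts can increase intestinal phosphate uptake, whereas the increase is absent in jejunal vesicles when all diets are at pH 7.2. Acidity might be the reason. The picture is not uniform across laboratories, so an investigator with that aim should check their own animals against a diet pH-matched with K2HPO4 and NaH2PO4.

**2. Does this developer need such a diet?**

She does not. Her question is what happens when a farmer adds the product, and the farmer will be adding its acid and sodium too. Any help or harm from those components belongs in her answer. Replacing part of the supplement with dibasic salt would test something she does not intend to sell. The ration with and without the product is the right comparison.

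**3. How should she run the trial and reach a decision?**

She should first decide how much extra gain would pay for the supplement, and choose enough pens to detect that amount. She should then make both feeds from one batch of ration, randomize pens within blocks of similar starting weight, and keep housing, feeding and weighing times alike.

For each pen, she calculates average daily gain as the change in mean body weight divided by 42 days, and feed conversion as feed eaten divided by weight gained. With pens as replicates, she estimates the difference between feeds and its confidence interval.

She should run the two-feed trial as planned and, if the gain convincingly covers the cost, recommend the monosodium phosphate supplement for that ration at that dose.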